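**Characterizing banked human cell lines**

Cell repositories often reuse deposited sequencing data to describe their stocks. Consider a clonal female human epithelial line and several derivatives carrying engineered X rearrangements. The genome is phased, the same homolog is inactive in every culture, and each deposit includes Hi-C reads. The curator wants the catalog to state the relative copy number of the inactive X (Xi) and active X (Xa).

Count only pairs linking different chromosomes, excluding those between X homologs. Assign each end by its own variants, then divide Xi counts by Xa counts, correcting for allelic mapping bias with balanced autosomes where parental origin is known.

Total coverage misleads because intrachromosomal contacts can overrepresent the Xi. Rearranged derivatives may show more inflation than their progenitor, so using it as a reference can still leave an apparent gain.

This guidance rests on limited mouse evidence. For human material, compare with allelic ratios from genomic DNA before cataloging the value.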